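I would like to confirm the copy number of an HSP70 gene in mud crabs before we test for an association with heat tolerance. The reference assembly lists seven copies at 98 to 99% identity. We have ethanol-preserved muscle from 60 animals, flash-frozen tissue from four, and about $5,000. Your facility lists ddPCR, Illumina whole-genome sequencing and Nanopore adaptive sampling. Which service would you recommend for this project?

I'd recommend ddPCR, which works on ethanol-preserved muscle and should cover all 60 animals within budget, subject to a quote.

- First align the copies' flanks and search any long shared block for viral genes. Integrated nimaviruses can carry HSP70 in crustaceans, so ddPCR might count viral insertions. Assay any such copies separately.
- Target a region identical across the host copies but distinct from other HSP70 genes, duplexed with a validated single-copy reference.
- Digest with an enzyme that cuts between copies but outside both amplicons, since linked copies are undercounted.
- Pilot the four frozen and eight ethanol samples in duplicate, checking that copy number varies before running the rest.

Use any remaining money for Nanopore adaptive sampling on one or two frozen samples to check the arrangement, as some reference copies may be alleles. Illumina read depth is the fallback if no specific assay works. Seven true copies should read as about 14 per diploid genome.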